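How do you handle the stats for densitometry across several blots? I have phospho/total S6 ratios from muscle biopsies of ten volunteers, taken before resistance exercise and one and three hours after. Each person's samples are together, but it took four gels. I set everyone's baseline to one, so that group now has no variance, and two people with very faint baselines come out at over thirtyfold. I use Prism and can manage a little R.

Go back to the phospho/total ratios before you set baseline to one, log-transform them, and run a repeated-measures ANOVA. Baseline regains its variance, and the large responses become less dominant. Because each person's samples share a gel, gel-wide scaling cancels in the within-person comparisons, so you needn't correct for it.

- In Prism, use a Column table with ten rows and three time columns. Choose repeated-measures one-way ANOVA with the Geisser-Greenhouse correction, then Dunnett's comparisons against baseline. Use the mixed-effects option if values are missing. You won't need R.
- Back-transform the mean differences and their 95% confidence intervals to report geometric mean fold changes. Plot each person's connected points on a log axis, where setting baseline to one is fine for display.
- Check the residual QQ plot. If it still looks poor, use Friedman's test with Dunn's comparisons.

The thirtyfold responses could be real, since resting S6 phosphorylation can be very low, but a band near background makes an unreliable denominator. Rerun all three samples from those two people with more protein or a longer exposure, keeping the strong bands unsaturated. If you can't, keep both in the main analysis and report whether the conclusion holds without them.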